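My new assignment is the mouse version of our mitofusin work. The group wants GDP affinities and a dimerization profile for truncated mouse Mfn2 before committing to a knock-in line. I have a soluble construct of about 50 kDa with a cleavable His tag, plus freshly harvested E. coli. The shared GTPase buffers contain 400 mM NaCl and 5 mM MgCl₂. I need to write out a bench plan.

I should purify in high salt without magnesium, restoring magnesium only at gel filtration. In buffers like our shared ones, human MFN2 retains host nucleotide and is mostly dimeric, which hides binding sites and masks GTP-induced assembly. The evidence covers only one human construct and its mutants, so I will first check a small conventional mouse preparation for carryover using the HPLC assay below.

If it carries nucleotide, I will proceed at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol and no magnesium in steps 1–4.

1. I will lyse in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. I will load cleared lysate onto Ni-NTA, wash with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, and elute by increasing imidazole to 300 mM.
3. I will add protease and dialyze overnight against 20 mM HEPES and 800 mM NaCl.
4. I will remove the protease, reload onto Ni-NTA in dialysis buffer, and collect cleaved protein with wash buffer.
5. I will gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT, dropping DTT for calorimetry.
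6. I will denature a sample and look for GDP and GTP by ion-pair reversed-phase HPLC at 254 nm. SEC-MALS must also show a stable monomer, although that alone cannot prove emptiness. If nucleotide lingers, longer washing and dialysis are sensible but untested.
7. I will incubate 50 µM protein with 500 µM ligand for two hours at room temperature. By analogy with human MFN2, I expect dimers with GTP or GDP·BeF₃⁻ and monomers with GDP, GTPγS or GMPPNP.
8. I will titrate 1–2 mM GDP into 80 µM protein, trusting HPLC over fitted stoichiometry for occupancy.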